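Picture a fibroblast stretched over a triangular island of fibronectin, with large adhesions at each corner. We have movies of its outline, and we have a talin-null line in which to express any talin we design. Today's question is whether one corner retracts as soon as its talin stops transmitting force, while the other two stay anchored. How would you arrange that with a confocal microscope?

Many of you will suggest inserting PhoCl and letting the cell pull the cleaved pieces apart. Do not rely on that. With either PhoCl or PhoCl2c in talin, cells can stay spread under violet light strong enough to risk damage, and we do not know why.

Instead, supply talin already in two pieces. Residues 1 to 447 carry mCherry followed by AsLOV2, and the remainder is preceded by Zdk2 and YPet. Although AsLOV2 and Zdk2 bind noncovalently, they withstand talin's usual load for minutes in the dark. Check that spreading requires both pieces.

Now scan your corner with repeated 458 nm pulses, beginning at about 3 mW/cm² and four iterations. What happens between pulses? The partners rebind, and that is why you choose V416L, which does so about three times more slowly than wild type. Fast-rebinding I427T would defeat the experiment.

Observe at 514 and 561 nm, because 488 nm would trigger all three corners. The lit rods should slide inward while unlit adhesions persist. An identically illuminated, light-insensitive version should stay put.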